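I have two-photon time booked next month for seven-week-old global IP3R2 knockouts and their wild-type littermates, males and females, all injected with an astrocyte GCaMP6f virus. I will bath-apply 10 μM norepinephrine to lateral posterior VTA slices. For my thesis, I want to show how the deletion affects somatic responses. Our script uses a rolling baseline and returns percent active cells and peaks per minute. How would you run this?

Change the script to measure size and shape. Around 90% of knockout somata can respond here, but with a plateau about a third as high as the wild-type oscillations. Percent active would barely move, a rolling baseline could flatten the plateau, and knockout peaks cannot be separated well enough to count.

Spend your first session confirming that wild types respond, because some labs see no obvious response. If yours stay flat, image hippocampus as a positive control and infer nothing from quiet VTA knockouts.

For both genotypes, pick somata at 820 nm, where brightness does not reflect calcium. Record at 920 nm in 1 μM TTX, taking three two-minute baselines before three minutes of norepinephrine. Compute (F − F0)/F0 with F0 fixed at the pre-drug level. Onset is when the whole field crosses its baseline mean plus two standard deviations. Responders are somata that cross their own mean plus four standard deviations within the next minute.

Make responders' maximum amplitude, first-minute area and representative traces the main thesis figure.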